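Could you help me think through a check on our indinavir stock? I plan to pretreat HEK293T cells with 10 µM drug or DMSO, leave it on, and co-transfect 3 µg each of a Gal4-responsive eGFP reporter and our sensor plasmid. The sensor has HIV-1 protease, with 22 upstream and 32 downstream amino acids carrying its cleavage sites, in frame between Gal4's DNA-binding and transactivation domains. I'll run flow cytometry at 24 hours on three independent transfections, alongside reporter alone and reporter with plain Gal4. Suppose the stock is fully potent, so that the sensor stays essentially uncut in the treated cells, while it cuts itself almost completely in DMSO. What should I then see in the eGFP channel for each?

Your treated and DMSO cells carry the same construct, so its design is common to both. That only helps if the uncut sensor can activate transcription, since an insert that disabled Gal4 would leave both dark. Plain Gal4 would not reveal this, because it lacks the insert. However, Gal4's domains are highly modular and work across large intervening proteins, as two-hybrid systems show. Your insert is only about 150 residues, and the protease's dimerisation is compatible with Gal4 binding DNA as a dimer. Some loss of strength is plausible, but the near-total loss needed to erase the contrast is unlikely.

Cleavage also differs in its side effects, because active protease can harm cells and reduce expression in the DMSO arm. That would lower an already low signal, so it could slightly exaggerate the contrast but would not reverse it. In the other direction, a little uncut sensor in heavily transfected cells may give a dim tail, although almost complete cleavage should keep this small.

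With indinavir, you should see a clear eGFP-positive population, with both the positive fraction and the intensity well above DMSO. The drug is present before the sensor is made, and 24 hours is enough for eGFP to accumulate. In DMSO, cleavage separates DNA binding from activation, so fluorescence should sit at or slightly above reporter alone. Plain Gal4 should be bright, and the treated sensor may approach it without matching it. A shortfall against plain Gal4 would not by itself indicate a weak stock.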